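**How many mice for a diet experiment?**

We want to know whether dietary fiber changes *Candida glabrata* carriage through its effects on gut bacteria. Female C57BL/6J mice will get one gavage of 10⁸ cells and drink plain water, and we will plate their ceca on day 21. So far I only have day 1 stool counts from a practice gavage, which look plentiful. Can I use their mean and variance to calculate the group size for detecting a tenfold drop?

**Best answer:** Your counts come from day 1, so they may just be passing inoculum. Without antibiotics, chow-fed mice can carry roughly 10³ CFU/g in the cecum for three weeks, but that evidence comes from one facility. Elsewhere, similar doses can vanish within a week, for unknown reasons.

Keep the plain water, since antibiotics would disturb the bacteria you are studying. First pilot each diet across several cages through day 21, plating undiluted homogenates. Base your group size on those counts and the fraction still positive, and be prepared for clearance.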